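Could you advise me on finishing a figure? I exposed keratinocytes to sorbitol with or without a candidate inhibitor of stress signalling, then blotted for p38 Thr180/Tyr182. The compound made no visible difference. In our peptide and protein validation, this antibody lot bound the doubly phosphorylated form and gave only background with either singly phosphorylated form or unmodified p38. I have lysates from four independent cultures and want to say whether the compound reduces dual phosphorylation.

Stay with the Western and quantify it in the ordinary way. Neighbouring sites cause trouble when an antibody detects both the single and double forms, since conversion of one into the other can leave the band unchanged. That situation calls for peptide capture and mass spectrometry against labelled partners. Your validation shows that removing either phosphate abolishes binding, so your band already follows the form you care about.

1. Run unstimulated, sorbitol-only and sorbitol-plus-compound samples from each culture on the same gel.
2. Include a lysate dilution series to establish that detection is linear, and confirm that sorbitol raised the signal.
3. Subtract background and divide each phospho-p38 value by its total p38 value.
4. Divide the compound result by the matching sorbitol-only result, and plot all four ratios with a confidence interval.

If the ratios cluster tightly around one, state that the compound did not measurably reduce dual phosphorylation under these conditions. The blot says nothing about the single forms, but your question does not require them.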